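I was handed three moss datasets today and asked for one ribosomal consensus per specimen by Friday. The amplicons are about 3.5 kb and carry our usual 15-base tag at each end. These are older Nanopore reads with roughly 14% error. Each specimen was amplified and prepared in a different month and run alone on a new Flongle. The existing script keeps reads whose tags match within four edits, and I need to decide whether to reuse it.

Four edits would worry me in a pool. There, a damaged tag can pass for another specimen's, and the resulting mixture can spoil a consensus even when the tags are well separated. I would then allow only two edits and sequence more for depth.

But each moss had a new flow cell to itself, so there are no other specimens' reads to misassign. Tightening the match would mostly discard usable data. I'll keep the script, filter by quality and length, aim for 100 or more reads each, and build and polish as usual.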